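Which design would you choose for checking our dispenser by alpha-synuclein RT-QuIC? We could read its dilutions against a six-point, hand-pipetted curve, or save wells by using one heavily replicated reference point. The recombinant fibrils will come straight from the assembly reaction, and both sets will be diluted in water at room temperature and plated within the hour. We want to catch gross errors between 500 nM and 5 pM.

Either design infers dose from speed, which fails if preparation makes one set more active per unit mass. Dilute fibrils in water raise that possibility, because freezing and thawing them can cut lags substantially, perhaps by creating new ends. Weak dilutions are affected most and repeated cycles add to it, though seeds in cerebrospinal fluid show no clear change.

That takes a freeze, however, and yours go from assembly to plate without one. Both sets also share a diluent, so the ordinary calibration applies.

Choose the six-point curve, since one point can't give you the slope. Run both sets on one plate in replicate with unseeded wells, plot lag against log concentration, and read the dispenser's dilutions off the straight portion.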